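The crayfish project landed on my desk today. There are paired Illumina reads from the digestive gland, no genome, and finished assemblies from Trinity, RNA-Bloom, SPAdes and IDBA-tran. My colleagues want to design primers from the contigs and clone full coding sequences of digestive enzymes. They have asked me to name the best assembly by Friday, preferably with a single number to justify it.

Which number, though? If I use RSEM-EVAL, I have probably chosen Trinity or RNA-Bloom already. It rewards completeness, and plenty of duplicates and false joins get past it despite the size penalty. TransRate would probably hand me SPAdes, since it likes lean, correct contigs, but it could also flatter an assembly of fragments. Other groups' results are inconsistent, so I need to see whether the orders really differ for our crayfish.

I'll run both, with identical reads and a 200-base minimum. Next to them I'll list the four BUSCO fractions and count known proteins covered nearly whole by an individual contig. Duplicated BUSCOs and TransRate's uncovered bases will show which candidates are comparatively redundant.

Our purpose has to settle any disagreement. Fragments won't give us both primer sites, so clearly fragmented candidates go first. False transcripts waste bench time, so among the rest I'll give TransRate extra weight. I'll still check each target for matches to unrelated proteins, because low duplication doesn't exclude chimeras. Friday's message will give both scores and explain what I traded away.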